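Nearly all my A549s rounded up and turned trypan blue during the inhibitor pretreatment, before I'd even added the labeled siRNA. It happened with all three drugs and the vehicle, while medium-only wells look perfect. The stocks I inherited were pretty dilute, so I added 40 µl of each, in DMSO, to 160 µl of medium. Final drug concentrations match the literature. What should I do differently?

Cut the DMSO, which is almost certainly what killed them. Adding 40 µl to 160 µl gives 20%, and the dead vehicle wells show that the solvent alone was enough. Aim for 0.1% and stay at or below 0.5%.

Your stocks are only 5 times the working concentration, so make or buy fresh ones at 200 to 1,000 times. Diluting the inherited stocks further would leave you with too little drug. Check whether any of the inhibitors dissolve in water, as chlorpromazine hydrochloride and methyl-beta-cyclodextrin do, since that avoids DMSO altogether.

Premix each drug in warm medium, for example 1 µl of a 1,000-fold stock per ml, check for precipitate, and replace the medium in each well with 200 µl. This avoids tiny pipetting volumes and concentrated DMSO landing on the cells. Match the final DMSO across treatments and vehicle.

Before using any labeled siRNA, test fresh cells with half, one and two times each literature dose for the full pretreatment plus uptake period. The vehicle wells should now look like the medium-only ones. If one drug still kills cells, lower its dose or shorten the exposure until viability is above about 90%, because leaky cells admit labeled siRNA and can pass for real uptake.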